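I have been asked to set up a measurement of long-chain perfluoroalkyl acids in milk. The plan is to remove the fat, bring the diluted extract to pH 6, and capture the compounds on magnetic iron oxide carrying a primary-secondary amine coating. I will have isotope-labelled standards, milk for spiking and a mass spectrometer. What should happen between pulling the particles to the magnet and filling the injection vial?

An amine sorbent makes me reach for the weak anion-exchange routine of discarding an organic wash and collecting ammoniated methanol. But sonicating these particles in that wash would throw analyte away. Acetone, acetonitrile and methanol, even acidified methanol, all release long-chain PFAS from them without base.

So I will sonicate in 2 mL of plain acetone for 30 seconds, remove the particles, filter through 0.22 µm nylon, evaporate, and redissolve in 200 µL of methanol.

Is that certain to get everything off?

No. It releases enough to quantify, but nearly complete release has not been established. A good corrected recovery won't settle the matter, since labelled standards added before extraction compensate for whatever stays behind.

If I alter the sequence, I must keep every fraction, including the loading supernatant, until I have run spiked milk and a blank with labelled standards added only after collection. Comparing each fraction with the spike, allowing for the share of extract loaded, will locate the PFAS. I will analyse the acetone and discard no organic wash unchecked.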